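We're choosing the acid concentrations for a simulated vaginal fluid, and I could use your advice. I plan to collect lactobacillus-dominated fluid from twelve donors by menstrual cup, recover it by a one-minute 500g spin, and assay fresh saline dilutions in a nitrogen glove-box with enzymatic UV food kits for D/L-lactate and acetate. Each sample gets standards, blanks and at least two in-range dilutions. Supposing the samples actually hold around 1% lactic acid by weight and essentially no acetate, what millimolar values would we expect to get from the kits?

I'll start with the conversion: 1% by weight is about 10 g/L, and dividing by 90.08 g/mol gives 111 mM. The kits measure both lactic acid and lactate, since their alkaline buffers convert everything to the anion.

Would anything run out? Neat fluid would overwhelm the assay, but a hundredfold dilution gives about 1.1 mM. With roughly 0.1 mL in a 2.2 mL reaction, I get 50 µM NADH and an absorbance change near 0.3 across both isomers. That is comfortably measurable, with NAD in large excess and far too little acid to shift the buffer.

I also wonder whether mucus, cells or native enzymes could distort the readings. By then the fluid is diluted roughly two-thousandfold, and the initial reading subtracts steady background absorbance. Even a residual drift of 0.01 would mean only about 3% error, and agreement between dilutions would argue against inhibition. Hiding substantial acetate would require strong inhibition by very dilute material, which seems unlikely. I would simply use a smaller dilution for acetate, around tenfold, to keep its detection limit low.

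So I'd expect about 110 mM for D- plus L-lactate after correcting for dilution, and acetate near zero or below detection, roughly under 1 mM. The isomer split will vary with each donor's lactobacilli, so neither alone need read 110 mM. For the simulant, I'd use about 110 mM total lactate, adjusted to the donors' measured pH, with little or no acetate.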